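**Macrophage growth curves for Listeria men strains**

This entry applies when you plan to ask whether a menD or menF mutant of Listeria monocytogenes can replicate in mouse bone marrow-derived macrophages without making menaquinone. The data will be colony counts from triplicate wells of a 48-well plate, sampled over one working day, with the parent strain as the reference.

These mutants multiply normally for several hours when they come from rich broth, but are impaired when they come from menaquinone-limited medium. A broth inoculum alone therefore hides the requirement.

1. Grow mutant and parent overnight in minimal medium with 25 ng/ml menaquinone. This exposes the defect while still letting the mutant grow.
2. Prepare parallel cultures in rich broth and in minimal medium with ample menaquinone. These separate the effect of limitation from that of the medium.
3. Infect with equal viable counts, since equal turbidity may conceal differences in viability.
4. Give half the infected wells 50 μg/ml menaquinone to test whether the cofactor restores growth.
5. Divide later counts by a count taken after entry, because limited mutants invade slightly less well.
6. Read the controls together. If amply supplied mutants fail, or supplementation does nothing, investigate the medium, starvation damage, delivery or a missing intermediate. If only limited mutants fail and supplementation rescues them, record a requirement that depends on earlier menaquinone supply.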